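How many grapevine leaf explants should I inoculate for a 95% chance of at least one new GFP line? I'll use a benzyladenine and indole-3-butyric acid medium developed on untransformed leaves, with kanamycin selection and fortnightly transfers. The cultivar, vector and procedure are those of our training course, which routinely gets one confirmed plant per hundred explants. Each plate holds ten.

A medium developed on untreated tissue can mislead when its performance there is your only evidence for what selected cells will do. Some grapevine tissue regenerates freely yet gives no transgenic shoots until the auxin is changed, for reasons still unknown. In that case you would need to screen auxins and doses under selection before calculating anything.

Your rate, though, already counts confirmed transgenic plants from the same cultivar on the same medium, so keep the recipe and skip the screen. At success rate p, you need about 3/p explants. With p at 0.01, inoculate 300, on thirty plates spread over your usual infection batches.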